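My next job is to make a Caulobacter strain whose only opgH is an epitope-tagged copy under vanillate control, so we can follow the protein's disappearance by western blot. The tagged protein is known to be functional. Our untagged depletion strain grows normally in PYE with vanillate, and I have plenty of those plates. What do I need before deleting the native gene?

I need M2G plates. OpgH depletion strains can fail to emerge on PYE yet be obtainable on M2G, although the evidence is brief and the cause unknown. Our existing strain's healthy growth doesn't prove that I can build one on PYE.

I'll do the outgrowth and selection in M2G at 30°C, starting with 0.5 mM vanillate throughout, because depletion kills there too. I'll allow for slower colonies and confirm the deletion by PCR. PYE with vanillate can wait until I'm growing verified clones for blots. Today I'll pour M2G.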